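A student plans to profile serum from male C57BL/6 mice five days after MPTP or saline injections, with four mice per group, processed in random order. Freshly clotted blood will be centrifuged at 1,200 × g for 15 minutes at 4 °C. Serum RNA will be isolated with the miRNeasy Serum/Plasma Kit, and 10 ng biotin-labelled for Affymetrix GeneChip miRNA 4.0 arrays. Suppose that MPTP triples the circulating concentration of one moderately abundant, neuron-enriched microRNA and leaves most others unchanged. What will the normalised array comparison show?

These arrays were developed for cellular RNA, which is plentiful and contains hundreds of detectable microRNAs. Labelling relies on sufficient input, while normalisation relies on samples having similar intensity distributions. Serum needs checking on both counts.

Ten nanograms is well below the usual input of over 100 ng. However, cellular RNA is mostly ribosomal, whereas serum RNA is enriched in short species, so the shortfall in microRNA is probably smaller than the masses suggest. Scarce species will disappear into background, but a moderately abundant one should remain detectable. Background will compress its response: if it equalled the control's specific signal and remained uncorrected, a tripling would read as a doubling.

Normalisation could erase a change shared by most microRNAs, or flatten one at the very top of the intensity ranking. Neither applies here. One mid-ranking species contributes little to the total and can move up the ranking against a stable majority, even when many probes report only background.

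Haemolysis is another concern, since mouse red cells rupture easily and release abundant miR-451a and miR-16. They should contribute little to a neuron-enriched species, so hiding its rise would require contamination heavy enough to dilute the fixed RNA input substantially, mainly in the MPTP group. Prompt separation and random processing make that unlikely, and serum colour or absorbance at 414 nm would reveal badly affected samples.

The normalised comparison should therefore show that microRNA elevated in MPTP mice, with most others centred on no change. A rough expectation is two- to threefold, or 1 to 1.6 log2 units, with array compression favouring the lower end. It should rank among the leading candidates, although with four mice per group it may not survive array-wide significance correction.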